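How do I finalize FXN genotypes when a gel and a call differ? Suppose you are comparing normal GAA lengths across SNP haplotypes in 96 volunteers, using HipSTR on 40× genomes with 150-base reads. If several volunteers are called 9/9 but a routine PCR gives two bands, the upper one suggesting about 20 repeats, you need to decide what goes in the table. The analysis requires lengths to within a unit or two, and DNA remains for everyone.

Suspect a missed allele. At this Alu-embedded repeat, HipSTR often returns only the short allele from a carrier of a longer normal one, even though both fit within a read. Fewer reads span longer alleles, which probably contributes. Different repeat boundaries or PCR stutter could account for small size disagreements, but not for an absent allele.

Changing callers is not a dependable fix, because ExpansionHunter is affected as well. Short-read calls can disagree with amplicons in roughly two-thirds of these carriers. Patching only the conspicuous samples would leave subtler errors in place and mix two measurement methods in one comparison.

Remeasure the whole set as follows.

1. Assign SNP haplotypes from the genomes you already have. Short reads remain suitable for well-mapped SNPs.
2. Amplify the repeat from all 96 volunteers by long-range PCR. Run a gel and record the product sizes.
3. Purify the products and sequence them by nanopore. Aim for about 3,000 reads through the repeat per volunteer. That supports a consensus for each allele, though it is not a known minimum.
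4. Basecall every run with the same model. At a hexamer repeat on older chemistry, changing modes can move counts by about two units. No such offset is established for this repeat or newer chemistry, so don't borrow that correction.
5. Call lengths with TRGT and inspect individual reads. Where a call conflicts with the gel or haplotype, look for a second cluster of read lengths.
6. Size a subset, including short and longer alleles, by calibrated capillary fragment analysis with the same repeat boundaries. Depth cannot remove systematic bias, so do this before describing counts as exact or using them to benchmark callers. Correct any constant offset and confirm it in fresh samples.

Fill the table with amplicon genotypes for all 96 volunteers, and run the haplotype comparison on those.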